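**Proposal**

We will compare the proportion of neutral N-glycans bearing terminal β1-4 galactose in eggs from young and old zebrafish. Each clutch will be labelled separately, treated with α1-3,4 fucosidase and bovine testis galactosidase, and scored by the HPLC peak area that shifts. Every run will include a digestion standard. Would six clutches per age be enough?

**Review**

Before choosing a sample size, notice that a total is being inferred from a probe with limited reach. Whatever lies beyond that reach is missed in every replicate. Similarly, a short PCR target reveals papillomavirus integration only when the break interrupts that target, so breaks elsewhere pass as intact virus.

Your probe is the digest. The proportion will read low wherever galactose escapes it, and an age-related change in form could look like a change in amount.

Zebrafish eggs contain such a form: Lewis x antennae whose galactose carries a further β1-4 galactose. This addition withstands the bovine enzyme and prevents fucose removal. An ordinary standard therefore cannot justify scoring stationary peaks as negative. First analyse a pool from each age by LC-MS, examining peaks with surplus hexose by MS/MS. Confirm suspected caps against authentic standards or by methylation analysis and NMR. Report present, absent and unresolved areas separately, and then set the number of clutches from the variation in that revised score.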